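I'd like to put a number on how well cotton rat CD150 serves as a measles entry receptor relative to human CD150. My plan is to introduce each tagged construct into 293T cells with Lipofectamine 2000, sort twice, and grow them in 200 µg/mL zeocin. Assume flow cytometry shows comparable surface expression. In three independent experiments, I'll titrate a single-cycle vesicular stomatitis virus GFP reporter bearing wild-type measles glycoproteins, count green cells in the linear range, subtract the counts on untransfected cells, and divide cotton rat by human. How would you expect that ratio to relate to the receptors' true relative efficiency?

Let's follow a cell through this. It takes up lipid and DNA, is stressed for a few days, passes through the sorter twice, and then divides for weeks in zeocin. Could it end up generally more or less hospitable to the reporter? The transfection and sorting stresses have faded long before infection, and any lingering zeocin effect is shared by both lines. Sorted pools also average out the quirks of individual clones. To fake a twofold receptor difference, we would need a twofold difference in permissiveness between identically handled pools, which is unlikely in cells that support VSV so readily. Since we count green cells, modest changes in brightness hardly matter either.

Now the particle arrives. Wild-type hemagglutinin makes little use of the cell's CD46, so efficient entry depends on CD150. The small background, including any residual VSV-G inoculum, is measured on untransfected cells and subtracted. After fusion, the same machinery makes GFP in either line, with no spread to amplify differences.

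We might also wonder whether abundant CD150 compensates for weaker binding. It can, so the number belongs to the receptor density tested and should not be read as an affinity ratio. With surface expression matched, it remains a fair comparison of entry.

We should therefore expect the ratio to track the true relative entry efficiency in these cells, within titration error. A value of 0.3 would mean that cotton rat CD150 supports about 30% as much entry as human CD150 at comparable expression. The plan can go ahead as written.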